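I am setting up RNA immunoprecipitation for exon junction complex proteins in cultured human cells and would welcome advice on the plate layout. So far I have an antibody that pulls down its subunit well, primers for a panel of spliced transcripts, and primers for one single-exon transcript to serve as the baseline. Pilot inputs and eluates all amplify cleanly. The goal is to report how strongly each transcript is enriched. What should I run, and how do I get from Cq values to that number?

Single-exon RNAs, taken as a class, crosslink to eIF4A3 and Casc3 above control levels, although more weakly than spliced RNAs do. Your intended baseline could therefore contain real signal. If it sits at twice background, all your enrichments will come out roughly halved.

Build the plate around a matched control pulldown instead. From each lysate, take an input, the specific IP, and an IP with the same quantity of irrelevant antibody. Give every primer pair wells for all three. Carry two or three single-exon transcripts as a weakly bound comparison group, with no-RT wells.

Convert Cq values to percent input using 100 × f × 2^(Cq_input − Cq_IP), where f is the ratio of input volume to IP lysate volume. Enrichment is a transcript's specific recovery over its own control recovery. Present both, and do statistics on log ratios across biological replicates.

Experience varies between laboratories, and your original baseline may introduce little error. To find out, deplete the subunit and confirm its loss. A true negative starts near the control and stays there.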